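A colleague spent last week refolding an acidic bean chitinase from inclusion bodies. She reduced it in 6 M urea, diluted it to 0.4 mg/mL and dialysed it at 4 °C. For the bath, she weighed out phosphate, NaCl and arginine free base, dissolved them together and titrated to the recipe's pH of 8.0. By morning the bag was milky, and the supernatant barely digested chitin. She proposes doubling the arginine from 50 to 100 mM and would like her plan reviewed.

The titration deserves attention before the dose does. Left alone, 50 mM arginine free base in 20 mM phosphate sits near pH 10–10.5. A recipe's “pH 8.0” may describe only the phosphate before arginine went in. By correcting the finished mixture, she may have removed alkalinity that was helping the protein stay soluble, and doubling the arginine would not restore it if she titrated again.

She should remake the phosphate and salt at pH 8.0, add the free base afterwards at 8.71 g/L, and simply write down the pH at 4 °C. One portion stays as it is, while two others receive HCl to reach 9 and 8. Matching small bags then go into separate cold baths for about 16 hours, plus 6–12 hours after a change. The full preparation should follow whichever returns the most chitinase units at a shared assay pH, as clarity does not prove correct folding.

Success is not assured, since support is limited to a single enzyme and no threshold is known. Fresh urea and short, cold exposure will limit chemical damage.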